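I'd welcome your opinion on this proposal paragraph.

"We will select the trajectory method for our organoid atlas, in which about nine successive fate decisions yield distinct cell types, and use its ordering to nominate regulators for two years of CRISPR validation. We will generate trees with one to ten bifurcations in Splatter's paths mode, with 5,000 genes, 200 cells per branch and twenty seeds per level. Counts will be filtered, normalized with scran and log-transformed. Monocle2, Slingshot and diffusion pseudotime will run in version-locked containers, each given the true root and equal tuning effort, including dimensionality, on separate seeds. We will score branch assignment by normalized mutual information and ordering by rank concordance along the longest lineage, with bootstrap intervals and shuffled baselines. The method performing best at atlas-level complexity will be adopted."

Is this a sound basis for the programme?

Your comparison depends on fair treatment of the methods and on the simulated counts really containing the tree used for scoring. Fairness looks well covered. Supplying the root removes arbitrary orientation, separate tuning seeds limit overfitting, and tuning dimensionality avoids forcing a complex tree into two dimensions. Two hundred cells per branch should sample the paths adequately. Scoring only the longest lineage is narrow, but branch assignment partly compensates.

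The more serious concern is how Splatter builds successive paths. As I understand its implementation, a path starts at its parent's endpoint, but its own endpoint is defined by expression factors drawn relative to the common baseline. Changes therefore need not accumulate down a lineage. Genes altered in one branch tend to revert in the next, so a cell nine decisions deep may be no farther from the root than a cell one decision deep. Branches can fold back toward one another even though their labels describe an expanding tree.

That would matter most at exactly the complexity you care about. All three methods infer relationships from expression similarity, so they could be penalized for connecting cells that really are neighbours in the simulated data. The winner might simply be the method that best tolerates this artefact, with little bearing on organoids that progressively acquire distinct identities. More seeds and bootstrap intervals would only estimate the misleading ranking more precisely, and beating shuffled labels would not expose it.

I would not yet base two years of validation on this paragraph. I am fairly confident the risk is real, although the behaviour could depend on your Splatter version. Make one change: require the simulator to pass a geometry check before benchmarking. On a few trees with nine successive decisions, confirm that distances between noise-free expression profiles grow with separation along the tree and that unrelated branches stay apart. If they plateau or fold back, use a simulator that accumulates changes, such as PROSSTT, and keep the remaining design.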